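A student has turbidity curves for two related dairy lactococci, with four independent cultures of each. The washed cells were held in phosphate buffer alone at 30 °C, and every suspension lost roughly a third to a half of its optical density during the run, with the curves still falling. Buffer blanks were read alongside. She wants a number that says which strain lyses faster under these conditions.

Intact cells scatter light, so within the reader's linear range a reading is approximately R(t) = B + cN(t). Here B is the blank, N is the concentration of intact cells and c is their scattering factor.

Subtracting the blank gives ODt = cN(t). Provided c stays roughly constant, dividing by the starting value cancels it, leaving the intact fraction. Therefore:

Percentage lysis = 100 × (1 − ODt/OD0).

The gap between strains is thus a difference in intact fractions. It can be misleadingly small when both fractions stay near one, or when detergent overrides a membrane difference between the strains. Those circumstances call for crossing detergent with temperature, with plain buffer at 37 °C as a main comparison.

Her suspensions contained no detergent and lysed substantially, so neither circumstance applies. She can use the existing curves.

She should calculate the percentage for each culture at one common time, subtract the strain means and attach a confidence interval based on the four cultures per strain. After a repeat on another day, that difference answers her question for buffer at 30 °C.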